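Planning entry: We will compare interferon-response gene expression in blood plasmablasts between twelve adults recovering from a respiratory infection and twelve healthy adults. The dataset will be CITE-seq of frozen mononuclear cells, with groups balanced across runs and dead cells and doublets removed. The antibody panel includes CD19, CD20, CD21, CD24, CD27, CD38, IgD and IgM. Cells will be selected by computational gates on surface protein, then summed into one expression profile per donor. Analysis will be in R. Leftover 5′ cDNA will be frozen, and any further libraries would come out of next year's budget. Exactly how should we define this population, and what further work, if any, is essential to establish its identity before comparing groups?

Our gates will select cells by antibody-tag counts, and we need those counts to pick out the same kind of cell in both groups. The panel suits that job. High CD27 and CD38 with low CD20 separates plasmablasts from most memory cells, while CD24 and IgD help exclude transitional cells, which are also rich in CD38. We should allow dim CD19 and retain IgM-positive cells, since plasmablasts need not have switched class.

Could infection move other cells into that gate? Activation and interferon can raise CD38, but activated memory B cells generally retain CD20, and activated T cells lack CD19. Background tag binding could admit a few, yet we already have each cell's transcriptome, where the secretory programme is conspicuous. Receptor libraries would add clonality and mutation status, neither of which defines a plasmablast. Our gate will include dividing cells and some more mature secreting cells, which is normal for this population in blood, so we need not demand MKI67.

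Summing by donor gives us the right unit of replication, and balanced runs and doublet removal address the obvious technical distortions. What the sum conceals is how many cells contributed. Plasmablasts are scarce in healthy blood and tolerate freezing poorly, so some control profiles risk resting on very few cells. That affects precision, and loosening the gate to compensate would only bring in memory cells.

We should define plasmablasts as CD19-positive (including dim), CD27-high, CD38-high, CD20-low/negative, CD24-negative and IgD-negative, using identical rules across groups without restricting IgM or CD21. We will confirm MZB1, XBP1, JCHAIN and PRDM1 expression in the existing RNA data and fix a minimum cell count per donor before comparing. We can be confident in that identity without further libraries.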